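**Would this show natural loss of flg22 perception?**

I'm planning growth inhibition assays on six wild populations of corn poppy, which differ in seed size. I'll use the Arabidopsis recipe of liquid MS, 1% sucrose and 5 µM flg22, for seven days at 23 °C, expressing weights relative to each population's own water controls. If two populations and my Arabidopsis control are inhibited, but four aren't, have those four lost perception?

**Best answer**

People will bring up seed size, but using each population's own controls takes care of baseline weight. The weak point is that every verdict rests on a single recipe developed elsewhere. Candidates differ in the conditions under which they show an activity, and any tested outside that range look negative. The repair enzyme APE1 barely cuts certain peptide-bearing DNA lesions in standard buffer, yet for unknown reasons cuts them with less magnesium and slight acidity.

Here I'd suspect the sucrose. In cultivated poppy, that medium can make responsive cultivars appear insensitive even as Arabidopsis responds. Whether corn poppy does likewise needs testing, but if so, your four losses could be imaginary.

Run every population with and without flg22 in sucrose-free medium as well as at 1%. Keep MS strength and any medium changes equal, weigh eight or more seedlings per group, and repeat. Check persistent negatives for a reactive oxygen burst in leaf discs. If the four are inhibited once sugar is omitted, they perceive flg22, and you should make your population comparison without sucrose.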